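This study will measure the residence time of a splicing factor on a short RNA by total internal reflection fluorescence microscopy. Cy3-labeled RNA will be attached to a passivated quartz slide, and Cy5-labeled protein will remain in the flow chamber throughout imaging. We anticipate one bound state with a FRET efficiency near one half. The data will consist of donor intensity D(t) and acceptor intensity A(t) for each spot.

We will screen for acceptor wandering without a donor drop, which inflates FRET and can fool a midpoint cutoff. This is known for S15 in zero-mode waveguides and needs checking on slides.

After excluding donor blinks and bleaching, we will apply one threshold per affected trace to A(t) × [D(t) − D0]², with D0 the donor intensity without FRET. Acceptor-only changes score near zero. The metric's performance here is unestablished, as is any advantage in accuracy over manual adjustment. We will therefore inspect the calls and retain events that start and finish with opposing steps.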